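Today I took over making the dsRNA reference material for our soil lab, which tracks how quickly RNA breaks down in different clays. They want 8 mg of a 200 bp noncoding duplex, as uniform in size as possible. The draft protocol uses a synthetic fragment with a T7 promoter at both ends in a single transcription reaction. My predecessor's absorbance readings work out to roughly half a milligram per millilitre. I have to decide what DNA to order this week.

I will not reorder that fragment. It sends polymerases toward each other, which is the probable reason such templates yield several times less than outward-facing designs.

My plasmid will have back-to-back T7 promoters separated by about 225 bp, each reading outward through its own copy of the target and into three tandem terminators. The copies must be direct repeats so that I get complementary strands. I may have to order two halves, and I will check that neither is lost in cloning.

Uniformity is my reason for keeping the terminators. Run-off would be simpler, but gives more apparent multimers than termination followed by trimming. After cutting the backbone, I will transcribe 250 fmol in 20 µL for two hours at 37°C, add DNase and RNase T1, and purify.

Then A260 × 46.5 × dilution factor × millilitres gives me micrograms, and a native gel gives the full-length share. I hope for at least triple the old yield, but few targets have been tried, so my pilot's full-length yield will set the batch size.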